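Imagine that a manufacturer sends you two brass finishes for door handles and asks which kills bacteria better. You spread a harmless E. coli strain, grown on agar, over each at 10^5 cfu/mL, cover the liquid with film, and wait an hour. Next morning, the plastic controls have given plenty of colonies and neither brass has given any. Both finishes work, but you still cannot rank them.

Add more cells. Binding arithmetic warns that a crowd will protect itself, but on copper metal, E. coli's log reduction, R, barely changes between 10^5 and 10^9 cfu/mL. Survivors equal density × volume × 10^(−R), so a thousandfold heavier inoculum buys three more logs of range. Above all, keep your agar pre-culture and your hour, because broth-grown cells die less readily and time sets the kill. Evidence is limited and varies between laboratories, and brass may differ. Test three densities side by side, using three independent cultures, before ranking anything.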